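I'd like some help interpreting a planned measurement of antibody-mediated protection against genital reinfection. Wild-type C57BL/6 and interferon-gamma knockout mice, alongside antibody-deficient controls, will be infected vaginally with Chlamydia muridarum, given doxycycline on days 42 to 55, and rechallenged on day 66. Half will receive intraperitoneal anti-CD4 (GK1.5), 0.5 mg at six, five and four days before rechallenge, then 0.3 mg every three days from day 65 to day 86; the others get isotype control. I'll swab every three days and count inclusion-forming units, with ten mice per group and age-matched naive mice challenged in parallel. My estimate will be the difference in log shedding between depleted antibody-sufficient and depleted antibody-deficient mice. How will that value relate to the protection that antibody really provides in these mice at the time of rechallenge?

I'll picture an elementary body arriving on day 66. Doxycycline stopped eleven days earlier, so effectively none remains. In an antibody-sufficient mouse, the organism meets IgG and phagocytes in tissue already conditioned by the first infection, but very few CD4 cells.

My first worry is that removing T-cell help has also drained that antibody. Depletion only begins on day 60, though, long after class switching and affinity maturation got under way. Established plasma cells keep secreting without CD4 help, and mouse IgG has a half-life of roughly a week. Even if all production stopped, about half would remain at challenge, and the actual fall should be much smaller. Depletion will blunt the recall boost, but that matters for later swabs more than for protection already present. Paired sera on days 59 and 65 would check this.

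Next I wonder whether the phagocytes can still act on a coated organism. Interferon-gamma supports their activity, and CD4 cells are a major source. However, those cells were present throughout priming, and NK and CD8 cells remain, so I wouldn't expect brief depletion to disable antibody in wild-type mice. The knockouts are different: comparing them with interferon-competent, antibody-deficient mice changes two things at once, so I would keep them separate.

Finally, the antibody-deficient mice may have had a different primary infection or retain different CD8 memory. I'd expect that to be small beside an antibody effect of probably several logs, and the naive groups will help reveal baseline strain differences.

I therefore expect the wild-type difference to be a fair estimate of the protection that existing antibody provides in these depleted mice, with no major downward bias from lost help. I'd rely most on the early swabs, treating counts at the detection limit as giving a minimum difference. It needn't equal antibody's added benefit in intact mice, where CD4 cells provide overlapping protection.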